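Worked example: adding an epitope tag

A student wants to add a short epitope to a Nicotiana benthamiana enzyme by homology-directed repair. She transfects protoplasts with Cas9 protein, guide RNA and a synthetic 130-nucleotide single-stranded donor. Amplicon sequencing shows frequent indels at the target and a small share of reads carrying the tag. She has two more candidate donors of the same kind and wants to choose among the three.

Knock-in signal from a long, double-stranded donor can depend on where a promoter sits on that donor, possibly because transcription opens the duplex. With kilobase inserts delivered by Agrobacterium, one therefore compares forward U6 at the left end and reverse U6 at the right end against a promoterless control before giving up on the promoter.

This student's donors, however, are short single strands. They have no duplex to open and carry no promoter whose position could affect the ranking. An ordinary comparison of the oligonucleotides is the right experiment.

She should divide one protoplast preparation among the three donors, keeping their molar amounts and the Cas9 and guide doses equal, and include a sample with no donor. After the same incubation, she should amplify the target with primers lying outside the donor sequences. For each sample, precise editing is the number of reads with the complete, error-free tag divided by all aligned reads. She should repeat this with independent preparations and choose the donor that performs best consistently.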